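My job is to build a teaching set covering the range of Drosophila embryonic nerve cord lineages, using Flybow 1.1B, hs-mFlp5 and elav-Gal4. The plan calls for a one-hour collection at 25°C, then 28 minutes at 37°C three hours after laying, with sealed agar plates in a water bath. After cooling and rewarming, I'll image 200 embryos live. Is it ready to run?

Sluggish heating would concern me in an air incubator, but these plates go into water.

I'm less comfortable that one moment of induction has to represent a population that emerges over hours. Treating all the ancestors early works only if the change really occurs in those ancestors. If it depends on a later step, cells that take that step last will tend to escape.

I had pictured the neuroectoderm switching color and passing it to every neuroblast. Yet recombination seems to follow delamination, often coming after the first division. My 200 embryos would be rich in early lineages and poor in late ones such as NB4-3 and NB4-4, and students would get a lopsided set.

It isn't ready, then. I'll keep the three-hour shock, which falls within stages 5–8, for one cohort, and shock a separate cohort at stage 11, around 6–7 hours. I'll tally clones by lineage and cohort, and if one stays scarce, move the shock toward its delamination time before screening more. Early lineages will come from the first cohort, with captions warning that their first-born cells are often unlabeled.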